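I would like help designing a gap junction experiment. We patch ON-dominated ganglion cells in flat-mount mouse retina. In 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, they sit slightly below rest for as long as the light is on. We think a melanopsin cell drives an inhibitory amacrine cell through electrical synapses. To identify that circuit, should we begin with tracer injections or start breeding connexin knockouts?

Starting either now could have you assigning a new circuit to ordinary cone input. DNQX at 40 μM may incompletely block GluK1 kainate receptors, presumably on OFF bipolar cells. Excitation then persists in darkness and falls in light, producing a sustained dip and sometimes an offset burst. L-AP4 can unmask this even in apparent ON cells.

First, test whether the dip survives 1 μM ACET, a selective GluK1 antagonist. Take each cell through control, L-AP4, all three blockers, and those plus ACET. Use 15-second steps at roughly 11 to 13.5 log photons/cm²/s, measuring the last five seconds of the lower voltage envelope against baseline. Score offset bursts separately, and run time-matched controls without ACET.

A dip that barely changes with intensity and mostly vanishes in ACET points to OFF leakage. If a slow depolarization remains, pursue tracer coupling and melanopsin staining.

Labs disagree and the evidence is narrow, so let your own recordings decide. Use voltage, since population spikes may conceal the leak.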